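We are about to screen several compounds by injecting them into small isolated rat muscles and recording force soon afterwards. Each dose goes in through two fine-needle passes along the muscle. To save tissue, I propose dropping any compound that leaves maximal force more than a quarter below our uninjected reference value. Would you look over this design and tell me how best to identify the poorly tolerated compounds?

Your cutoff could discard every compound, and plain saline too. For a muscle resembling rat EDL, two lengthwise 30G tracks alone leave about 70% of maximal force, however slight the needle looks beside the tissue. Tolerated solutions can leave nearer 60%.

1. Spend a few muscles on untreated, needle-only and vehicle controls, matching their time from dissection to testing. Support for the 70% figure is limited, and your muscle or needle may give another value.

2. Measure specific force at 100–200 Hz, where puncture damage shows most clearly.

3. Confirm that untreated force is normal and that vehicle sits near needle-only, as expected with 20 µL of saline in rat EDL. Investigate the fluid if vehicle is much weaker.

4. Standardize how many passes you make, how far they run and in which direction. Shorten them or drop one if you need more force.

5. Most importantly, reset your cutoff relative to the injected vehicle group. Calculate compound force divided by vehicle force, and report the absolute values alongside it.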